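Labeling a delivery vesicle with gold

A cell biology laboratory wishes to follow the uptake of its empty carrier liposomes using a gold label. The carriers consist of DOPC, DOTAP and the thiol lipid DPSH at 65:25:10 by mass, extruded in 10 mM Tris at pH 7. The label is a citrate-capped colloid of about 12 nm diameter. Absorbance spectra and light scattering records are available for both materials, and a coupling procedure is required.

Most workers would begin by stirring the liposomes into the colloid, and for these carriers that is the correct choice.

Direct mixing fails when the membrane is negative, as it is with DOPC and DPSH alone. The phosphate of DPSH then repels citrate gold, preventing the contact needed for Au–S bonding. These carriers, however, contain considerably more cationic DOTAP than anionic DPSH. They already attract the particles and need neither reformulation nor acid treatment.

1. Dilute the liposomes to 3 mg/mL in their own buffer. Reserve a portion as a reference and record its zeta potential for later comparison.
2. Set 220 µL of colloid stirring, at approximately 1 mM in gold atoms.
3. Introduce 100 µL of liposomes and continue stirring at room temperature for two hours.
4. Repeat at several gold-to-lipid ratios, and select the most heavily loaded preparation that remains dispersed.
5. Measure the product by light scattering alongside both starting materials. The Z-average should exceed that of the bare carriers by roughly 15–45 nm. Polydispersity should remain near or below 0.2, without a separate peak for gold or aggregates.
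6. Subtract the liposome spectrum from that of the product. Look for a plasmon maximum about 10 nm to the red of the original colloid's.
7. Measure zeta potential again. Bound gold should make it distinctly less positive.

Attachment is judged from these signs together. The numerical ranges rest on one particle size and very few formulations, so they serve only as guides, and a size increase does not establish a complete coat. Nor do the measurements identify the bond, because DOTAP can retain gold electrostatically. Any claim of covalent labeling requires comparison with carriers prepared without thiol.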